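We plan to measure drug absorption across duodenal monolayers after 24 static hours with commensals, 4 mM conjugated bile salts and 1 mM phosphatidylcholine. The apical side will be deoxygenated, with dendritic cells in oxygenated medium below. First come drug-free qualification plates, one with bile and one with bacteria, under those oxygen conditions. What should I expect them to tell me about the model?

Drug toxicity would be most people's first concern, but these plates contain no drug.

Notice instead that each reproduces only part of the final environment. Partial imitations often make organisms seem weaker than they are. Wheat can succumb to bunt fungus after artificial chilling and greenhouse growth despite resisting it in the field, so breeders discard good genes.

Expect both your plates to leak, tempting you to discard a good model. Under apical hypoxia, bile and commensals can each break an epithelium that stays intact with both. The reason is unknown and the evidence limited, so confirm it with your donor and strains.

Qualify the full co-culture at 2, 4 and 8 mM bile, keeping the 4:1 lipid ratio. Compare live/dead staining and Lucifer Yellow permeability with hypoxic wells lacking both additions. Use the passing dose nearest 4 mM, even if both single-component plates fail.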